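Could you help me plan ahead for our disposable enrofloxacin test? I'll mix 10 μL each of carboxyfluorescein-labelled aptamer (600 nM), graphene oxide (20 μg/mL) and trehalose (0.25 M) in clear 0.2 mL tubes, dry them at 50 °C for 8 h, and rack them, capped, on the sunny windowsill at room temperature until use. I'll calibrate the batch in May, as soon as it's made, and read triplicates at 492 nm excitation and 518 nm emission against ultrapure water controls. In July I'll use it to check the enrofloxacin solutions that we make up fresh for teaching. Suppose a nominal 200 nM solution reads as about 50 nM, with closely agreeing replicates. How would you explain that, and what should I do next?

I would look first at what happens to the tubes between May and July. Your test relies on enrofloxacin releasing the aptamer from graphene oxide and restoring fluorescence. Carboxyfluorescein bleaches readily, and clear tubes behind window glass admit the blue light that it absorbs. Drying, trehalose and quenching may slow the damage, but are unlikely to prevent it over two months of sun, and daily heating could further impair aptamer release. Losing roughly three quarters of the response would explain your reading on a linear calibration, and that is plausible here. Tubes racked together would age alike and still agree closely.

Water controls would not reliably rescue this. Subtracting a blank leaves the lost sensitivity uncorrected, while a ratio cancels bleaching only if the blank fades proportionally, which scatter and instrument background do not.

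The solution could really be weak, since enrofloxacin dissolves poorly near neutral pH and is itself light sensitive. However, fresh preparation makes degradation unlikely, and a fourfold shortfall would require substantial undissolved material or a dilution mistake.

Most likely, your solution is near 200 nM and the sun-aged tubes are under-reading against the May calibration, so don't adjust its concentration. Check the stock by UV absorbance at a suitable micromolar dilution, then run the same verified 200 nM standard in windowsill tubes and newly made ones. A low response in only the old tubes would confirm storage damage. Replace that batch, store the new one cool in foil with desiccant, and run standards on each day of use.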